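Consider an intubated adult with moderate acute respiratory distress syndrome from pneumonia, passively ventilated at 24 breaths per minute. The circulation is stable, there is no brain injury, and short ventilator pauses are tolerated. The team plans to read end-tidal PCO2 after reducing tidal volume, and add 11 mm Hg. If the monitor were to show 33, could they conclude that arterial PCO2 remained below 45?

The calculation treats a sampling deficit as a constant of the system. Yet when a reservoir is emptied in short cycles, its slowest parts may scarcely reach the detector. The deficit then depends on timing and on what those parts contain, and an average allowance can fail badly in one individual.

Rapid breaths from an injured lung probably under-sample CO2-rich units in this manner. The gap also widens as arterial PCO2 rises, so the estimate of 44 is most likely to be low when it matters. The team could overlook hypercapnia, and the conclusion is unsafe.

Rather than allowing for a fixed dead space, they can close the gap. A 10-second end-inspiratory hold with a 4-second expiration removes it on average, even in this lung. They should briefly set 10 breaths per minute at 1:2, perform the hold, read the end of the first exhalation, and restore the settings. That value averages 1–2 mm Hg above arterial, with an SD near 3. Above 48 it suggests hypercapnia, but firmly excluding hypercapnia still takes a blood gas.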